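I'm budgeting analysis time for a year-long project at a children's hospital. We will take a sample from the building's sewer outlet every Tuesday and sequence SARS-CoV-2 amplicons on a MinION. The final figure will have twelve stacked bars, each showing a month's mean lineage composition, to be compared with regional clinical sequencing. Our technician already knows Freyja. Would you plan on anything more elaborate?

Freyja will serve for that figure. The reason to consider something else would be its habit of moving abundance between neighboring lineages and listing minor ones that are not present. If you were separating close relatives in short-read sewage data, or measuring individual laboratory mixtures on either platform, I would recommend WEPP, which selects and fits individual genomes from a mutation-annotated tree.

Your MinION produces nanopore reads, though, and each bar is a monthly mean from hospital wastewater. For that kind of output, Freyja tracks clinical proportions about as closely as WEPP, so retraining your technician would buy little.

Process each Tuesday's sample with your normal primer trimming and coverage checks. When the year ends, rerun all passing samples against a single barcode release recent enough to cover the last collection, since Freyja cannot find lineages absent from its source tree. Average the proportions within each month, and group the clinical sequences by the same months and lineage names.

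Budget for the Freyja workflow your technician already knows.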